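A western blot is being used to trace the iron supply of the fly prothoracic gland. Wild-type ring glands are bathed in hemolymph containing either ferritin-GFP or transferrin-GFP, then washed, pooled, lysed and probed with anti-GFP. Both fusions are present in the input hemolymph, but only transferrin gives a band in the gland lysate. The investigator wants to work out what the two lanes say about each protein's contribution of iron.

Suppose N iron atoms arrive in carriers that each hold c atoms and t tags. Band intensity follows the number of tags, N × t/c. For transferrin, t/c is about 1. For ferritin, it is roughly 1/1,000. Equal deliveries can therefore give bands a thousandfold apart, and GFP may additionally obstruct entry.

An informative readout must depend on N without involving t. Supply untagged, iron-rich hemolymph to AGBE-knockdown glands, which lack usable iron but traffic normally. Look for red precursor fluorescence and Alas transcript to drop below medium-only levels. This indirectly implicates ferritin if it requires iron-fed donors, persists without transferrin, and cannot be reproduced with free iron.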